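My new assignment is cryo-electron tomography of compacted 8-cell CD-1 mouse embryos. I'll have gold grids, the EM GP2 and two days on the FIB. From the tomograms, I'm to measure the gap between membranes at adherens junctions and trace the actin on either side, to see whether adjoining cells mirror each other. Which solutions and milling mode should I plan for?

If I were chasing particles for a high-resolution lattice average, I'd isolate blastomeres, and 7.5% each of DMSO and ethylene glycol would be triple what they need. But I'm measuring junctions, and separating the cells would destroy them. These embryos must stay whole, so the standard dose fits.

I'll step them through KSOM with 1.75% of each agent for 3 minutes, 2.33% for 3, 3.5% for 6 and 7.5% for 3. Then I'll blot, plunge and mill manually across the cell boundaries.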